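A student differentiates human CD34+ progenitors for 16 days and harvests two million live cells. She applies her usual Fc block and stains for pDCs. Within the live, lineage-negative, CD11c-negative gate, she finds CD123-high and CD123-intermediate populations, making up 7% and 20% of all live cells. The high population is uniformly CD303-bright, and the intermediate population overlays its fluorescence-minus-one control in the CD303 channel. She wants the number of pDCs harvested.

**1. When does CD303 staining overstate pDC numbers in such cultures?**

It does so when CD123-intermediate cells bind the antibody nonspecifically, probably through CD64, and are counted as positive. That binding can survive a conventional Fc block, and a control lacking the antibody cannot distinguish it from true expression. Apparently positive intermediate cells therefore call for a blocking comparison that includes human IgG combined with a commercial Fc blocker.

**2. Does this sample need that comparison?**

It does not. Her intermediate cells look the same with and without the CD303 antibody. Nonspecific binding would have raised their fluorescence in the fully stained tube, so there is no signal here for extra blocking to remove. They already fall outside the positive gate, and her usual staining is adequate.

**3. What should she report?**

She should count the CD123-high CD303-positive population in the ordinary way. The frequency is 7% of live cells, and the harvest is 0.07 × 2,000,000, or 140,000 phenotypic pDCs. The other population is reported as CD123-intermediate CD303-negative.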